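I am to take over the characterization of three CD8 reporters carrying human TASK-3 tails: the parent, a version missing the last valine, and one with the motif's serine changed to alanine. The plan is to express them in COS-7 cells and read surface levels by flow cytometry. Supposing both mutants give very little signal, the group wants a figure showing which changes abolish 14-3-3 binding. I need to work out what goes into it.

Two dim samples will not mean two nonbinders. The alanine mutant cannot be phosphorylated at the motif, and unphosphorylated TASK tails bind no isoform detectably, so that is my nonbinding control. The valine deletion also loses most surface expression, but its phosphopeptide still binds most isoforms at low micromolar concentrations. For those isoforms it is tighter than the TASK-1 tail, which traffics successfully. Calling it a knockout would also hide its poor phosphorylation.

The binding panel matters most, so I will order labelled synthetic phosphopeptides of the parent and deletion first, along with unphosphorylated controls. That takes the kinase out of the measurement.

I will hold each peptide at 10 nM and titrate 14-3-3 from 1 nM to 100 µM, reading fluorescence polarization with both tails on the same plate. I will use beta, gamma, zeta and sigma. For each curve I will fit signal = baseline + amplitude × C/(Kd + C), where C is the free 14-3-3 concentration, and then divide the deletion's Kd by the parent's. I expect severalfold to roughly twentyfold weakening, apart from sigma, which will be too weak to measure.

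Phosphorylation needs its own panel. I will run all three reporters from cells on one 75 µM Phostag gel, with and without phosphatase, using the treated lanes and the alanine mutant to identify the phosphorylated band. Much of the deletion will be unphosphorylated.

Then I will compare purified parent and deletion tails with 20 nM PKA and 100 µM ATP for 10 minutes at room temperature, expecting about threefold less phosphorylation of the deletion.

The legend can say that the two defects probably combine to block trafficking. In the figure, I will label the alanine mutant as nonbinding, and the deletion as poorly phosphorylated with weakened binding, reserving the word knockout for its sigma result.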